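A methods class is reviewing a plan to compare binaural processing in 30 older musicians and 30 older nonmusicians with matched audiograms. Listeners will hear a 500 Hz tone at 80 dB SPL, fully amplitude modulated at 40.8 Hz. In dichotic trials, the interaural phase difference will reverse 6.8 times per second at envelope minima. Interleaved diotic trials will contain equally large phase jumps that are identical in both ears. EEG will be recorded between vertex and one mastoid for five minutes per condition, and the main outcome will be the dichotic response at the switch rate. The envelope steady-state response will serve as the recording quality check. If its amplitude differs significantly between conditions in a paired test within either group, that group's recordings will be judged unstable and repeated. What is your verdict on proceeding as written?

We can start with whether the main outcome is really binaural. Each ear receives phase jumps that might evoke a response alone, but they fall at envelope minima, and the diotic trials control for what remains. A 500 Hz carrier is well within the range of interaural phase sensitivity, and matched audiograms address audibility. One mastoid gives us a limited view, but the same view in both groups.

The quality rule assumes that a stable recording must give equal envelope responses in both conditions. That sounds reasonable because the envelopes are identical. However, 6 × 6.8 = 40.8, so the envelope frequency is exactly the sixth harmonic of the switch rate. A response to abrupt switches is unlikely to be sinusoidal, and any sixth harmonic will add to or subtract from the envelope response, depending on phase. Longer recording cannot separate them.

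The envelope response also comes partly from neurons that receive both ears' input, so changing interaural phase could alter its amplitude directly. Moving the switch rate wouldn't remove that possibility.

Could a difference still indicate instability? Because trials are interleaved, electrode drift and drowsiness should affect both conditions about equally. We could therefore pass deteriorating recordings while failing good ones. With 30 paired observations, a modest physiological difference could reach significance and then recur when we repeated the group. It might even preferentially fail the group with stronger binaural responses.

We should keep the stimuli and main outcome, but replace the rejection rule before proceeding. We would judge each listener on the diotic envelope response alone, requiring that it exceed neighboring-frequency noise and agree between early and late trials, using limits fixed beforehand. We can be confident that the original rule is unsound. Some difference between conditions is likely even in good recordings, though its size and direction are uncertain.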